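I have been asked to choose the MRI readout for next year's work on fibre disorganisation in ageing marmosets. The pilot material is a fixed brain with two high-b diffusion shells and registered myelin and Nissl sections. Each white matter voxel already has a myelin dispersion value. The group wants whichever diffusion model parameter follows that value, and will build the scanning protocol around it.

My choice depends on what the dispersion slope contains. Dispersed white matter tends to have less myelin, so regressing on dispersion alone will probably point, confidently, to extra-axonal space replacing axons. We would then optimise for the wrong parameter. Both fanning and axon loss lower anisotropy. They differ mainly in the spherical mean, which fanning leaves unchanged, so a small shift borrowed from density decides the answer. I will regress each shell's mean and anisotropy on both stains' centred densities and dispersions together, then choose using the adjusted myelin dispersion slopes.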